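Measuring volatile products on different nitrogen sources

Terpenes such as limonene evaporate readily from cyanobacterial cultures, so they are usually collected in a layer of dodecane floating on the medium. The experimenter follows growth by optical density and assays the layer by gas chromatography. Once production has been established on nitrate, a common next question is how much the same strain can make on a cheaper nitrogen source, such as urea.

Solvent tolerance must be established again whenever the medium changes. In Cyanothece PCC 7425, a 20% (v/v) overlay has little effect on nitrate but suppresses growth and production in dilute urea cultures. Trapping from the outset is then a poor bargain, since it protects what is probably very little product while weakening the population responsible for the later harvest. Grow sensitive cultures for about 72 hours, then add the overlay and leave it in place.

To test a new condition, prepare triplicates with immediate, delayed and no overlay. Repeat these on nitrate, supplying 2 mM for every 1 mM of urea. Dividing growth with solvent by growth without it separates solvent injury from the effect of a poorer medium. Select the schedule by total product per culture volume, as per-cell yields can disguise stunting. Where immediate addition does no harm, there is no demonstrated reason to wait.

The interval is only a starting point, drawn from one strain and one solvent. If inhibition persists, try extending it or inoculating more densely.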